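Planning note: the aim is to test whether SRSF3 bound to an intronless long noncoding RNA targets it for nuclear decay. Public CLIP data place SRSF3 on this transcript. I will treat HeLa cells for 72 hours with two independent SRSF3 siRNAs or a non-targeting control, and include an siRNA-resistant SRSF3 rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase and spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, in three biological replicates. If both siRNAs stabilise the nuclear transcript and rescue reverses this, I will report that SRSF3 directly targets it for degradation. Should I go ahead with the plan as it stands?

Two siRNAs and a resistant rescue make off-target effects an unlikely explanation for a positive result. The pulse-chase separates decay from transcription, and spike-ins avoid reliance on a reference RNA that might itself respond. SRSF3 is also an export adaptor, so slower export could masquerade as nuclear stabilisation, but measuring both fractions lets you see whether the total labelled transcript really lasts longer.

Those controls would establish that the transcript's decay depends on SRSF3. Your proposed claim goes further, requiring that SRSF3 act while bound to this RNA. Over 72 hours, losing SRSF3 changes the splicing, polyadenylation and export of many transcripts and disturbs proliferation. If that reduces the activity of a nuclear exosome adaptor, or floods the decay machinery with misprocessed RNA, your transcript could be stabilised without its own binding sites playing any part. Both siRNAs would reproduce that effect, and rescue would reverse it, exactly as under the direct model.

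The CLIP data make direct action plausible, but SRSF3 binds thousands of RNAs, so occupancy does not show that binding causes decay. Westerns for SRSF3 and tubulin cannot separate the explanations either. To do that, you need to disturb binding on this transcript while leaving the rest of the cell's SRSF3 function intact.

As it stands, the plan carries a substantial risk of reporting an indirect effect as direct. Keep the knockdown experiment, but add a comparison of the wild-type transcript with a version mutated at the CLIP-supported motifs, expressed at similar levels, and confirm by immunoprecipitation that the mutant loses binding. If the mutant is more stable and no longer responds to SRSF3 depletion, direct targeting is well supported. Without that result, report only that SRSF3 is required for the transcript's normal nuclear turnover.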